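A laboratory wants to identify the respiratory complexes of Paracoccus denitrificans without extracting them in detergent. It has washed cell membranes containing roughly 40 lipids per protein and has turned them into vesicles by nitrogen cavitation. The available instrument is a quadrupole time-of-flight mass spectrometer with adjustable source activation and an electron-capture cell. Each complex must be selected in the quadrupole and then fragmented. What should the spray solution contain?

Use 500 mM ammonium acetate with 5% (v/v) plain glycerol and about 300 μg/mL protein. This choice follows from how a fragment spectrum arises.

The quadrupole can select a complex only after it has left the membrane, so release must happen in the source. Supercharging helps disperse the surrounding lipid. For N proteins at a lipid-to-protein ratio R, there are N × R lipids to disperse. Synthetic liposomes reach R = 1,000, so these vesicles present 40/1,000, or one twenty-fifth, of that burden. A mild agent should therefore suffice, whichever analyzer follows.

Fragmentation then divides the selected signal among many weak peaks, which demands prolonged averaging. Crowded vesicles tend to aggregate during that time. Removing glycerol and adding 3-nitrobenzyl alcohol would supply strong charging while discarding a membrane stabilizer. Glycerol provides both mild charging and stability.

Tune source activation with the collision cell kept low. The ratio argument is unproven and 5% is only a starting value, so spray matched samples with and without glycerol. Look for more resolved complexes and a signal that survives the full acquisition.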